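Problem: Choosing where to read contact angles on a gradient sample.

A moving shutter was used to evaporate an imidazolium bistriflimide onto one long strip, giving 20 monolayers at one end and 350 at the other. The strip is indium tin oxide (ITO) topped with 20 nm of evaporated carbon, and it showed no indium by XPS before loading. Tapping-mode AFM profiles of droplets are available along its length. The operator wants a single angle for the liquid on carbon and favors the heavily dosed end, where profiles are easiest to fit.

Caution: That end is the least likely to retain its coating. Ionic liquid can lift or push aside evaporated carbon after the XPS check. Expect openings by roughly 200 monolayers, or half that with some liquids. Angles measured there probably lean toward those on ITO, by an unknown amount.

Action: Map the coating before fitting profiles.

1. Work along the strip by SEM at 20,000–100,000×, comparing the gaps between droplets with undosed carbon and ITO. Flag oxide grains, retracted carbon, and pinholes holding tiny droplets.
2. Scan flagged boundaries by AFM for steps near 20 nm. Renewed indium in XPS supports damage, but liquid can hide that signal.
3. Mark the lowest damaged dose and fit only below it. Avoid coating edges, where liquid creeps underneath.
4. Compare with a separate ITO strip at the same dose, noting any difference in roughness.

If a continuous film precedes the droplets, they may rest on a wetting layer. If no intact stretch remains, label the angles as apparent values on an altered surface and deposit a lighter gradient.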